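When lipid-protein disks carrying a signaling protein make blood progenitor cells multiply, it is tempting to credit the cargo entirely. Empty disks also increase cell numbers, however, and nobody knows why. A buffer control therefore flatters the cargo. In general, a vehicle's contribution can be separated only if the control receives the vehicle too.

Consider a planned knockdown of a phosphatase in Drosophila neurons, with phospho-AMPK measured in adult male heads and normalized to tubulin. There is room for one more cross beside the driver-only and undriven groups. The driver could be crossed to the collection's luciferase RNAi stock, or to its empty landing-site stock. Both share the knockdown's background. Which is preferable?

The choices differ in whether the vehicle is retained, and any effect of an omitted vehicle will be booked to the cargo. Here the expressed hairpin is the disk, and its complementarity to the phosphatase is the cargo. The empty site amounts to buffer, and would exaggerate the phosphatase's role.

Choose the luciferase stock, matching vector, hairpin type and insertion site. A driven hairpin with no fly target can increase head phospho-AMPK about two- to threefold, probably because the RNAi pathway is activated. Neither existing control detects that, nor would another phosphatase hairpin exclude it.

Rear the groups together and share gels. If, hypothetically, knockdown gave 2.6 times the driver-only signal and luciferase 2.0, the gene-specific estimate would be just 1.3-fold. Test that ratio directly, and compare it with two or three unrelated hairpins before claiming specificity.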